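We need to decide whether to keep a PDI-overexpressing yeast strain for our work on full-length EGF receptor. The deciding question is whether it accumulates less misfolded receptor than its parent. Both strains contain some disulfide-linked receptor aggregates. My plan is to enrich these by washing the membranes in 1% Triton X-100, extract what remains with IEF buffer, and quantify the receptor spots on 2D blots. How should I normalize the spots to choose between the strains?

Fix the extraction first, because normalization cannot restore receptor that never entered the gel. Triton can convert membrane-anchored aggregates into larger forms that survive reducing IEF buffer. A strain full of aggregates could then give faint spots and look like the better choice.

Prepare membranes from equal cell masses without detergent, and leave them unwashed. Per gram of cells, add 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. After an hour of mixing at room temperature, centrifuge for 45 minutes at 16,000 × g and 20°C.

Dissolve each pellet by boiling in 4% SDS with DTT, and blot the same proportion of each fraction. Calculate supernatant signal over combined signal. Compare spots per cell mass only if this recovery is high and similar in both strains. The check matters because the approach rests on sparse evidence.

Those spots will include folded receptor. To estimate the disulfide-linked aggregates, process a parallel aliquot without DTT, using the full spin. Base your choice on the additional receptor that pellets when DTT is absent.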